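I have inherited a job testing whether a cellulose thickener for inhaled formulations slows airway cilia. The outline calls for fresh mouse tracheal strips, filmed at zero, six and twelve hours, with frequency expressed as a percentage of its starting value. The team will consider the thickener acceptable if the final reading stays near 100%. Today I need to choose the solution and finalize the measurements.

That acceptance rule assumes untreated strips hold steady, and they won't. Without glucose they lose speed, making a harmless thickener look bad. With glucose they gain around a third, so a reading of 100% could conceal real inhibition. I'll divide each treated value by that of an untreated strip from the same animal, held equally long.

For the solution, I need only 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. That carries frequency through twelve hours without supplementary calcium, magnesium or buffer. I'll use it from dissection onward and keep the strips at 37.5 °C, well away from the ice bucket.

Could frequency alone fool me? Yes, because a few survivors can beat normally on a badly damaged strip. After one second at 300 frames per second, I'll take ten seconds at 30 to count active cells and follow 1 µm beads.

Little is established about this bath beyond frequency. Before committing, I'll check drift, flow, viability and pH over twelve hours, using L-15 with 10% fetal bovine serum as my comparator.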